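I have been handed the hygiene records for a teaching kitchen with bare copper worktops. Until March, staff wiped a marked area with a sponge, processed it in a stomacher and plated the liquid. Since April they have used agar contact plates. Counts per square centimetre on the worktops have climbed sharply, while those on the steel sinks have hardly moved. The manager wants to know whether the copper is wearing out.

The rise coincides with dropping the stomacher, and it appears only on copper. Sampling alone could produce that pattern. Sponges behave much like swabs, and direct contact can give 100–1,000 times more colonies from copper while barely changing counts from steel. The likely explanation is that injured cells revive on gel but cannot survive wiping and stomaching. The steady sinks therefore do not show that the two periods are comparable.

I need to bring the sponges back and use both methods on neighbouring, equal patches of worktop and sink, matching time since use, medium and incubation. For each metal I will take G = mean log10(contact count) − mean log10(sponge count), then subtract steel's G from copper's. I will culture all the sponge liquid and treat any gap involving blank sponges as a lower bound.

Kitchen flora may include spores or fresh deposits that narrow the gap, so I cannot just divide by 100. To judge wear, I will compare the new sponge results with the old ones, using steel as the reference.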